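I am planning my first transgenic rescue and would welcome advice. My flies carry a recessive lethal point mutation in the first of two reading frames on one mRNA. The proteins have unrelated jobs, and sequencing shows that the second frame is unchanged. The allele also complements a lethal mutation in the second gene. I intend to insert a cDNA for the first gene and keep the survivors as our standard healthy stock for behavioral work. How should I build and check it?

Put both reading frames into the construct, intact and in their natural arrangement. This choice matters more than anything else in the plan.

A single base change can alter the stability or translation of a shared message, lowering both proteins however unrelated their jobs are. Sequencing cannot tell you how much of the second protein is made. Complementation shows only that there is enough for survival, and normal behavior may need more. Your cDNA could thus yield living flies whose poor performance conceals the impairments you later want to detect.

1. Drive the complete fragment with a promoter already shown to rescue. Treat an untested native promoter as something to validate. Make the single-gene version too, as a diagnostic tool.
2. Collect controls, unrescued mutants and both kinds of rescued mutant at a stage before the mutants die. Blot several independent samples for the second protein.
3. Calculate relative abundance as (sample band / sample loading control) / (control band / control loading control). A value near 1 is normal. If it stays low with the single gene and recovers with both, your allele affects both products.
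4. Look for defects associated with losing the second gene, scoring all emerging adults before setting any aside. Removing malformed flies first makes a partial rescue look complete.
5. Run your intended behavioral assay beside wild type of the same genetic background.
6. Check for harm from extra protein by testing zero, one and two copies of the transgene in wild type, using controls matched for insertion site.

The evidence for this effect rests on one allele, moi^1, which roughly halves its partner dTgs1 by an unknown mechanism. Yours may behave differently. If your blots show that it spares the second protein, the single-gene rescue is appropriate.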